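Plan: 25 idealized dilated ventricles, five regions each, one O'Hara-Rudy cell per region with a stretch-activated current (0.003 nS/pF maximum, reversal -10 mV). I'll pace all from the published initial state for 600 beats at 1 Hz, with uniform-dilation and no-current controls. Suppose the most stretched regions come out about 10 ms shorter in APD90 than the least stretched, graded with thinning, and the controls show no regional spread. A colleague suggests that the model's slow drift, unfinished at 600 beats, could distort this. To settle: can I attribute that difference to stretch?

Let's follow the signal from wall to APD90. Thinning sets stretch, stretch sets conductance, and that conductance is the only thing distinguishing otherwise identical cells. At maximum it passes about 0.23 pA/pF inward at rest and 0.12 pA/pF outward at +30 mV. That plateau current is appreciable beside the model's repolarizing currents, so a net shortening of 10 ms is plausible.

Now we ask where the charge goes. Diastole dominates, so each beat leaves a net inward load. If we book it to sodium and potassium, sodium accumulates until the pump catches up, and the extra pump current also alters duration. If we book it to no ion, the balancing potassium efflux slowly drains the cell, by roughly 5 mM over ten minutes at maximum conductance. That shifts the potassium reversal potential by about 1 mV, probably worth a millisecond or two. We should know which our code does, but this is unlikely to create or erase the gradient.

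What remains unfinished at beat 600? Relaxation from the published initial state is shared by all cells and largely subtracts out. The controls confirm that it creates no regional spread alone, although they cannot show convergence, since identical cells drift identically. Any drift that differs between regions is itself downstream of the stretch current. To erase our result, that remaining differential drift would have to oppose it by nearly 10 ms. After ten minutes, much of the sodium adjustment is done, and a few milliseconds is a more reasonable rough allowance.

So yes, we can attribute the difference to stretch acting through this current in the model, including its effects on ion concentrations. We should report it as about 10 ms at beat 600. To call it a steady-state value, we would extend the two extreme cells to a few thousand beats with the current assigned to ions.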